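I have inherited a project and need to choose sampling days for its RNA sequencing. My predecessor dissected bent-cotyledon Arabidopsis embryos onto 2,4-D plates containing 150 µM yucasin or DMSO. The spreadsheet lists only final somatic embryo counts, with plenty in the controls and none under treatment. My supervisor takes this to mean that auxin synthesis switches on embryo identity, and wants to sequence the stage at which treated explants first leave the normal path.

The sampling plan rests on that zero, and I cannot interpret it yet. Embryos placed on yucasin straight after dissection can all die, however healthy the DMSO plates look. I could spend the budget sequencing dying tissue. I will look for photographs showing whether the explants grew or bleached and arrested. Without evidence of survival, I will call the result inconclusive and repeat the culture.

1. I will start every explant on solid B5 with 2% sucrose and 4.5 µM 2,4-D, with no yucasin for the first day. This is the essential change. It permits survival, and treatment still begins about five days before new embryo identity is detectable.
2. On day 1, I will move them all to the same medium with 50, 100 or 150 µM yucasin or matched 0.1% DMSO, so that handling is equal.
3. I will log survival and growth separately from yield.
4. On day 14, I will transfer them to half-strength MS with 1% sucrose and no 2,4-D, then count embryos a week later. The sequencing dose must lower yield while keeping tissue alive.
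5. In parallel, I will image a WOX2 reporter on days 5–9. Cotyledon signal normally emerges weakly on days 6–7 and strengthens a day or two afterward.
6. I will check specificity with L-kynurenine and IAA add-back, titrating both because the established doses come from the more sensitive AHL15 system.

After a day of preculture, I expect the signal on 150 µM yucasin to appear and then fade. If it does, I should sample around that fading, and our question becomes how identity is maintained. Residual synthesis or auxin from the first day could still contribute to initiation.

The lethality rests on one laboratory's observation, so I will include a directly plated dish to see whether it happens here.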